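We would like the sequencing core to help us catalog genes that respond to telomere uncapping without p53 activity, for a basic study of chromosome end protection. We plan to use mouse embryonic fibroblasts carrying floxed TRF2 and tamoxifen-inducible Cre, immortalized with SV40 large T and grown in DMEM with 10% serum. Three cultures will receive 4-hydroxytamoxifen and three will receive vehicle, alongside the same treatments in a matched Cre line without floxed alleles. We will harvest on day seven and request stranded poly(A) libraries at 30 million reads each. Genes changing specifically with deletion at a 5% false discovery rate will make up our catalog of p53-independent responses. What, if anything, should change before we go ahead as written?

Much of your design holds up. The Cre-only line controls for tamoxifen and Cre toxicity, provided you test the genotype-by-treatment interaction. Three cultures at 30 million reads should detect moderate and large changes, and poly(A) selection suits a catalog of mostly protein-coding genes.

The harder question is whether these cells really lack p53 activity. Large T binds and inhibits p53, but it also stabilizes it, leaving a large pool whose silence depends on continued binding. TRF2 loss drives sustained ATM signaling, which activates p53 and could let some escape that inhibition. Continued growth shows that p53 is suppressed enough for immortalization, but does not show that it cannot induce transcripts after damage. Any residual response would be specific to deletion, so it would pass both your Cre control and your false discovery threshold.

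Could you just remove familiar targets such as Cdkn1a and Mdm2? That would miss unfamiliar and indirect targets, while discarding genes that can also respond without p53. Residual activity is only a risk in your line, but it bears directly on what the catalog claims, and the present design cannot exclude it.

Timing also matters, because a longer wait need not give a stronger uncapping signal. Uncapped telomeres are progressively joined by end joining, which consumes the exposed ends. With checkpoints disabled, the fused chromosomes can then cause failed mitoses, polyploidy and micronuclei. By day seven, those consequences could dominate the transcriptome. An earlier harvest should reduce their contribution, though it will not eliminate it.

I would make two changes before sequencing. First, knock out Trp53 in both lines, using pools verified for loss of the protein to avoid clonal artifacts, and run the same four groups in that background. Second, harvest at about day three or four, choosing the earliest point at which TRF2 is gone and telomeric 53BP1 foci are abundant.

I expect many responses to match those you would have seen with large T alone, and I cannot predict how many would drop out. I am confident that the knockout makes the label p53-independent defensible, and moderately confident that the earlier harvest will better reflect uncapping itself.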